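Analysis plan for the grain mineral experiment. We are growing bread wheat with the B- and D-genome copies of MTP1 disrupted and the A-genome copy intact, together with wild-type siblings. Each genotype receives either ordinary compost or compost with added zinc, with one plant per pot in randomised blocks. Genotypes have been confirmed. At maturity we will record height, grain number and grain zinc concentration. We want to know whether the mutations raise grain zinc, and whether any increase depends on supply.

A hasty average across both composts would blur the genotype effect, since extra grain zinc is expected only with supplementation.

Compost itself would be unsuitable if these plants lacked every MTP1 copy. Such wheat can become completely male- and female-sterile from zinc toxicity without any supplement, and sets no selfed seed even in soil with half as much zinc. It needs washed roots, sand and perlite, and feed with about 0.005 µM zinc. Our line retains its A-genome copy, and one functional allele preserves fertility in compost, so the standard design stands.

1. Keep both compost treatments through harvest, treating each pot as one replicate.
2. Dry, mill and digest the grain, and measure zinc alongside blanks and reference flour.
3. Fit log(grain zinc) = block + genotype + treatment + genotype × treatment, and inspect the residuals.
4. Report the interaction and the mutant-to-control ratio in each compost, with 95% confidence intervals.
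5. Examine height and grain number with the same factors, checking whether higher zinc accompanies fewer grains.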